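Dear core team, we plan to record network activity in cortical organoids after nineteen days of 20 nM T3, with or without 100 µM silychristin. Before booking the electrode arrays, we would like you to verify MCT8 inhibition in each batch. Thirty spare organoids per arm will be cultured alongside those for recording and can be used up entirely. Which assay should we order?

Thank you for asking early. Sacrificing precious tissue is normally the sticking point, but your spares remove that problem. What matters more is that this test will decide which batches you keep. A gate built on an indirect response is only as good as the assumed connection to its target, and over a long treatment that connection may differ from the simple prediction.

The natural order would be a qPCR panel of HR, KLF9 and DIO3, with reduced expression as the pass mark. However, two to three weeks of silychristin plus T3 can leave these higher than T3 alone, as deiodinase inhibition does. There is no established explanation. You might throw away properly inhibited batches before they ever reached an electrode.

Lower expression is thus not a valid condition for acceptance. Please order LC-MS/MS of the medium for T3, 3,3′-T2 and 3′-T1. Keep the spares at ten per 4 mL, and add a vehicle arm, organoid-free T3 wells and a reference arm of T3 with 30 µM iopanoic acid. Begin both inhibitors a day before the hormone, and collect exactly 48 hours after the last complete medium change.

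We will report the fraction of T3 lost relative to the organoid-free wells. Expect roughly 80–85% with T3 alone and clearly less with silychristin, but your line needs its own pilot to set the cutoff. Send size and apoptosis measurements too, since less tissue consumes less hormone. We will also report T2 / (T2 + T1), which iopanoic acid should raise steeply. Book the arrays for healthy batches in which silychristin clearly reduces depletion and leaves that share about unchanged.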